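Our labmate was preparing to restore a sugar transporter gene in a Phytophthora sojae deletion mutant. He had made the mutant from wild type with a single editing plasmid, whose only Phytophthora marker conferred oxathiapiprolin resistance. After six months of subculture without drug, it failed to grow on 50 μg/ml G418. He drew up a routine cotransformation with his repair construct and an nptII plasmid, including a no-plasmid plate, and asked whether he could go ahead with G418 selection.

He can. A second transformation needs extra screening when the recipient already carries nptII from the first. Such a line can lose much of its resistance during subculture while still making some transcript, and it then produces many false positives on G418. It becomes a suitable recipient only when both transcript and resistance are completely gone.

This mutant, however, was made with an oxathiapiprolin marker and has never received nptII. It is sensitive to G418 for the same reason that wild type is, and the six months without drug have no bearing on that. Further passages or an RT-PCR for nptII would tell him nothing useful.

He should cotransform as planned, select at 50 μg/ml, and regard colonies as probable transformants provided that his ordinary no-plasmid plate stays empty. The usual care for complementation still applies. His repair construct needs synonymous changes at any original guide sites, since Cas9 and the guide may remain. He should then purify colonies through single zoospores, genotype them, and check transporter expression against wild type before assessing growth.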